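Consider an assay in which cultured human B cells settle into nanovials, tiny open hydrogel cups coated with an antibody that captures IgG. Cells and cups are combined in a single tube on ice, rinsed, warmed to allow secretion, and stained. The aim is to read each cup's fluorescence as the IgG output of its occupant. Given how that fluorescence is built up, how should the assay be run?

Add soluble anti-IgG to the cell suspension at 25 µg/mL before loading, and rinse it away before warming. A cup's signal combines what it acquires during loading with what it captures afterward. Loading happens in shared liquid, capture antibody accepts anyone's IgG, and ordinary washes leave it bound. Ice does not make the loading contribution zero: cups holding IgM-positive cells gain IgG signal, probably from other cells' antibody. The blocker shrinks that contribution but could compete for real secretion later, hence the rinse. Since some background remains, measure secretion against the sample's IgM- or IgA-positive cells.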